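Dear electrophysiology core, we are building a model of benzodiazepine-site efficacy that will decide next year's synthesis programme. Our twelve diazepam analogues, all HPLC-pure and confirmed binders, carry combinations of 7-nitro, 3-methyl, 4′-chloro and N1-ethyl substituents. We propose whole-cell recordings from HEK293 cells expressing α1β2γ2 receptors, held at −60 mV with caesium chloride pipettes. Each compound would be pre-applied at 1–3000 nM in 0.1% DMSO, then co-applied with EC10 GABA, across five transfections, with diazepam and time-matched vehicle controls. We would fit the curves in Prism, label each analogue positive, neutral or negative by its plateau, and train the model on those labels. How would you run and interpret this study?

These labels are meant to describe efficacy at the benzodiazepine site, whereas the current reports everything a compound does to the receptor. I want to know whether those two could diverge within this series.

The recording conditions look suitable. EC10 GABA leaves room for potentiation and can reveal inhibition, while time-matched vehicle covers DMSO and rundown. Poor γ2 incorporation would shrink modulation, but the diazepam control should expose it. The 3-methyl group creates a stereocentre, although one enantiomer should dominate binding, so a racemate would probably shift potency more than plateau.

The 4′-chloro substituent is harder to dismiss. Diazepam bearing that group is Ro5-4864, a convulsant best known as a translocator protein ligand, which can also inhibit GABA-A receptors independently of the classical benzodiazepine site. Related analogues could do likewise near the top of your range, just where the plateau is estimated. A neutral or weakly positive ligand could then appear negative, or opposing actions could cancel and appear neutral. Confirmed binding does not show which site changes the current, and normalising to diazepam cannot correct an action that diazepam lacks. Because the error would follow one substituent, the model could learn a convincing but false rule that 4′-chloro produces inverse agonism.

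I would run the study with one addition: repeat each analogue's upper concentrations on α1(H101R)β2γ2 receptors at their own EC10, with diazepam confirming loss of classical modulation. Effects that disappear can reasonably be assigned to the benzodiazepine site and labelled by plateau, and binders inactive on both receptors can be called neutral. Where modulation persists or inhibition emerges, I would treat the compound as having mixed or unresolved action and withhold its label from training. I cannot say how many analogues will be affected, but I am fairly confident that the risk warrants this check before committing a year of synthesis.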